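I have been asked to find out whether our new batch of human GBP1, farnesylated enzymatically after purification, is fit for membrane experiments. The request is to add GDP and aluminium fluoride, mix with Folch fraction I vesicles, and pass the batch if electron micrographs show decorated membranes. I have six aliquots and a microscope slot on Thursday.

I could reject good protein this way. Despite Folch's negative charge, activated GBP1 mainly builds free discs and stacks alongside it, even with added phosphatidylserine or PI(4,5)P2. I need brain polar lipid extract, or Folch containing 25% cholesterol. I will pass the batch if vesicles carry a roughly 28 nm fringe and protein-to-lipid FRET rises upon activation. A pellet would not demonstrate binding, since the polymers sediment too. Support for this lipid effect is slim and labs disagree, so I will try our extracts side by side.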